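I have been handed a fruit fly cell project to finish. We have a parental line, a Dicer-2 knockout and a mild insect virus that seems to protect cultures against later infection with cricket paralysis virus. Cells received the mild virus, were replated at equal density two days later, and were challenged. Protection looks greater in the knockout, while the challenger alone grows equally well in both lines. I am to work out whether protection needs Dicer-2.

My first thought is that it does not, since protection survived the knockout. But Dicer-2 drives RNA interference (RNAi), which may be what keeps our mild virus mild. Without it, the cells could be dying, and dying cells make little challenger. That would look like protection even if the normal mechanism had vanished. Equal plating misses damage that starts later, and the challenger-only wells never met the first virus.

So I need to establish cell health before saying anything about the gene.

1. I will make the parental line my main model.
2. I will follow both lines with the first virus alone through harvest day, using microscopy and an MTT assay. Within each line, relative viability is 100 × infected signal / mock signal. This reflects both cell number and metabolism.
3. I will passage infected cultures until growth and appearance are normal and titres stabilise, allowing 10–30 passages. The knockout may not survive. Persistent cultures can also make far less virus, so they will not isolate the effect of damage.
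4. I will challenge at matched densities and put log10(challenge-only titre / pre-infected titre) beside each viability value, flagging titres near the detection limit.
5. I will add an unrelated challenger. Suppression confined to damaged cultures would suggest a nonspecific effect, though healthy cells can exclude unrelated viruses too.
6. In parental cells, I will compare first viruses with and without sequence shared with the challenger. An RNAi advantage should disappear with an unmatched challenger, and 21-nucleotide RNAs should map to both strands of the shared region.

The evidence behind my worry is correlational and comes from mosquito cells, so step 2 must tell me whether it applies here. If both lines stay comparably healthy, I can interpret the comparison. For now, I will write that Dicer-2's role is unresolved and damage is the leading untested explanation.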